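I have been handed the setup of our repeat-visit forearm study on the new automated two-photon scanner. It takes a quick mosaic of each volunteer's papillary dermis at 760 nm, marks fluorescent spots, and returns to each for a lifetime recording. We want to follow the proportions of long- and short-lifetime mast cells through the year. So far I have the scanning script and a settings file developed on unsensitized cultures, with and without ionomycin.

What catches my eye is that a cell gets a lifetime recording only if it is bright enough in the mosaic. Our cultures would suggest that long-lifetime cells pass most easily. In living dermis that order reverses, and short-lifetime cells are about 2.5 to 2.7 times brighter. The script could skip long-lifetime cells at every visit, and better recordings of the marked spots would never reveal it.

So I need to set both passes for the dim group. I will collect both groups at matched depths, searching by hand for faint, round cells in collagen gaps. That also checks the ratio, which comes from one instrument and may differ on ours. Keeping power fixed and safe, I will use exposure = pilot time × required photons / pilot photons, entering the long-lifetime cells' binned counts. I expect nearly triple what the bright cells need.

Then I will lower the spot threshold and repeat some mosaics more slowly. If the long-lifetime share climbs, the script is still losing cells, and I must fix that before the first visit.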